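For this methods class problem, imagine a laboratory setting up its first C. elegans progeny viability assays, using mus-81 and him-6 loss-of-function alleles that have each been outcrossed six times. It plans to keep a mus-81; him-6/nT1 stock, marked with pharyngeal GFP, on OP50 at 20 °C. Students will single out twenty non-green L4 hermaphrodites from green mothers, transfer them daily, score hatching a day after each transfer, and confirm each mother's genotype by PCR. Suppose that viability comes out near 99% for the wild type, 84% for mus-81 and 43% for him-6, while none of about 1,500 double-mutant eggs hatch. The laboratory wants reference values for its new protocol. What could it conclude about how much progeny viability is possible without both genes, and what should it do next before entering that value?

If the two defects acted independently, we would expect roughly 0.84 × 0.43 = 0.36, or 36% viability. Zero in 1,500 is far below that, with an approximate 95% upper bound of 3/1,500 = 0.2% if eggs are independent. Synthetic lethality is also plausible, since MUS-81 and HIM-6 offer alternative ways to process recombination intermediates. But does that bound describe the genotype, or just this stock?

Slow hatching is unlikely to hide so many survivors, and daily transfers cover the brood. Mistakenly picking heterozygotes would add survivors, and PCR excludes it anyway. Maternal HIM-6 from the green mothers should, if anything, soften the defect. The food and temperature are shared with the controls.

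The balancer is harder to dismiss. Our tested mothers lack nT1, but their him-6 chromosome has been maintained opposite it. It suppresses recombination over large parts of chromosomes IV and V and shelters recessive mutations there, while the stock is permanently homozygous for a DNA repair defect. A linked maternal-effect lethal, or a variant that worsens the repair defect, could persist unnoticed and become homozygous in every non-green animal we pick. Six earlier outcrosses cannot remove changes arising afterwards, and our PCR would miss them. We don't know that this has happened, but twenty mothers from one stock would all share the problem.

So we could conclude that double mutants from this balanced stock produce essentially no viable progeny. We could not yet conclude that survival without both genes is impossible.

Before entering a value, we should rebuild the double mutant from the outcrossed singles without nT1, in two or three independent crosses. We would score newly segregated homozygotes alongside the original stock, genotyping mothers after laying. I expect a strong synthetic defect, but I am unsure that it will be absolute. If the fresh animals also give zero, we enter that with its bound, and if their eggs hatch, we use their value as the reference.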